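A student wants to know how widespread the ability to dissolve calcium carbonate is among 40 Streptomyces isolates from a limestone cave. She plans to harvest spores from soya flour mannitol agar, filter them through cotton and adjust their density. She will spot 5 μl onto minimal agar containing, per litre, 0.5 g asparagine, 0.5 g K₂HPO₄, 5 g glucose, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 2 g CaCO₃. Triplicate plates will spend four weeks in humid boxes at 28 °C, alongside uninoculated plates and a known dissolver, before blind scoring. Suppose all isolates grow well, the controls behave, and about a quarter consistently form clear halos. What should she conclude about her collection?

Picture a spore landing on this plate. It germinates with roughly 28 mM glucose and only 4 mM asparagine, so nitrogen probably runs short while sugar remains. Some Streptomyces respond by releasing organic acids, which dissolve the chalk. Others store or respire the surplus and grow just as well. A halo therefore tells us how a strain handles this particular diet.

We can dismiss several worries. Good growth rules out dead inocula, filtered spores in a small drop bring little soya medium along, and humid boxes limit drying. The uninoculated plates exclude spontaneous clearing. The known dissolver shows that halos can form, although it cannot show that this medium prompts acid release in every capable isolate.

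What have we left untested about the diet? These isolates come from a cave, where sugar is usually scarce, yet we have watched them only on 5 g/l glucose. We would expect sugar to help by supplying acid, but no plate checks that.

Here deduction runs out, and we need the limited experimental evidence on cave Streptomyces. On minimal agar, glucose can suppress clearing while supporting good growth, and leaving it out can turn a minority of positives into a majority. Why is unknown, and it may not hold for every cave. Neither consistent triplicates nor her known dissolver would expose it.

She should treat a quarter as a possibly severe undercount and call no isolate negative yet. I would have her retest all 40 on the same minimal carbonate agar without glucose, paired with the original recipe, for four weeks at 28 °C. Those clearing either plate give her a better lower bound.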